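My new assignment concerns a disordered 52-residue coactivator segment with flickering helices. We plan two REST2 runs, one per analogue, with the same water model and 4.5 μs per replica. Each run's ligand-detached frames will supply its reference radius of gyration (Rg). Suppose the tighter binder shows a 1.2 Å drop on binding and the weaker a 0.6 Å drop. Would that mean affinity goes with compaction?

I would be comparing two differences, each with its own zero, and each zero comes from what the treatment failed to catch. Different filters can leave different residues behind, producing a trend even when the treated groups are identical.

These analogues might have exactly the same bound size. If one leaves a more extended set of detached frames, I'd invent a structure–activity relationship from the references alone.

Detached frames can be swollen by about 1 Å relative to the ligand-free protein, however converged they look, probably because compact conformations get captured. Both drops could vanish, and I can't predict either offset from affinity.

I need one common zero: an apo simulation, containing no ligand, matched in force field, box, ladder and length. I'll subtract its Rg from each bound mean and propagate the blocking errors. Differences within error will mean no detectable size change.

The analogues could still differ in compact helical population. I'll map Rg against helical-window count, set a helicity threshold just above the main apo minimum and an Rg threshold around the compact basin, and compare populations while varying both.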